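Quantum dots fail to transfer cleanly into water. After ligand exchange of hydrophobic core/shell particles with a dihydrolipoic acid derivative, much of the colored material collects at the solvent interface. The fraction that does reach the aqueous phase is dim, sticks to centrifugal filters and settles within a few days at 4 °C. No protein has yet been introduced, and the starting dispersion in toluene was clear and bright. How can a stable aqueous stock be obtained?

The likeliest problem is incomplete exchange, often because the ligand has oxidized, so repeat with fresh dots and a large excess of freshly reduced ligand. Patchy coverage would explain the interfacial material, sticking and settling. Reduced ligand should be essentially colorless. Yellow color or absorbance near 330 nm indicates the disulfide, and Ellman's assay should give nearly two thiols per molecule. If necessary, reduce it again with sodium borohydride, work it up and store it under inert gas at −20 °C.

If the ligand is good, suspect competition from leftover synthesis surfactants. Precipitate the dots once or twice with ethanol or acetone, without drying the pellet hard. Add at least 10,000 ligands per dot and stir under nitrogen. For PEG derivatives, a little ethanol at 60 °C overnight is a usual starting point. Precipitate with hexane, adding enough chloroform to keep one phase, then disperse in water.

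The third possibility is insufficient charge. Carboxylated ligands need deprotonating, so add a base such as tetramethylammonium hydroxide and collect into dilute borate at pH 8 to 9. If a cloudy aliquot clears at pH 9, charge was limiting. Otherwise, compare old and fresh ligand on small portions of washed dots.

Pass the product through a 0.2 µm filter, then wash three times in a 50 to 100 kDa centrifugal unit without spinning it dry. Store at a few micromolar, dark and at 4 °C, and never freeze it. A good stock stays clear, rinses readily off the membrane and, if charged, runs as a tight agarose band. Some loss of brightness is normal, but the interfacial material is rarely worth rescuing.

If transfer still fails, try UV photoligation with the oxidized ligand. Alternatively, encapsulate the dots in an amphiphilic polymer or PEG phospholipid, which usually preserves brightness better but increases size and blocks direct His-tag binding.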